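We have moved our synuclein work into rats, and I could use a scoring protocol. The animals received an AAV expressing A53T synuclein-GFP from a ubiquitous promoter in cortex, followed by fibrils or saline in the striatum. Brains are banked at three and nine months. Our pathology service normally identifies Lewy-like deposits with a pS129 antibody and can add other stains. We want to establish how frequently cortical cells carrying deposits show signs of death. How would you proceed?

Ask the service to find deposits by their GFP appearance and to treat pS129 as a property recorded later. In seeded synuclein-GFP mice, a small pS129-negative group is often associated with pyknotic nuclei, so antibody-based selection loses dying cells disproportionately. The evidence is qualitative and comes from one high-expressing line, so test it in your rats.

1. Begin with a few sections per time to check burden and host types. Spread from striatum to cortex can take months.
2. Acquire DAPI, native GFP, a lineage marker and pS129 at 405, 488, 561 and 640 nm respectively. Cycle through GFAP, NeuN and Iba1 in consecutive sections.
3. Derive intensity and size limits from the AAV-plus-saline rats, excluding uniformly filled cell bodies and synaptic dots. Include strongly transduced areas, since viral expression is uneven.
4. With the pS129 display off, pick fields and outline dense, bright GFP, including flame shapes. Loss of nuclear GFP is a useful clue, and roundness is unnecessary.
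5. Follow each somatic deposit through the stack to its nucleus. Record pyknosis, phosphorylation and lineage in separate passes, and keep cells that no antibody labels.
6. Verify deposits, above all those without pS129, using anti-GFP in a different channel against autofluorescence and ubiquitin or X-34 for aggregation. X-34 needs sections without DAPI. Support the death calls with cleaved caspase-3 or TUNEL.
7. Calculate the pyknotic share of all deposit-bearing cells per rat, with breakdowns by pS129 and lineage.

If q is the fraction lacking pS129, and a and b are the pyknosis rates without and with it, the full rate is qa + (1 − q)b. The service's routine would give you b. Even a small q matters when a greatly exceeds b.

Pay particular attention to GFAP at nine months. Astrocytes can come to hold most deposits and live far longer with them than neurons do, so little pyknosis overall is compatible with substantial earlier neuronal loss.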